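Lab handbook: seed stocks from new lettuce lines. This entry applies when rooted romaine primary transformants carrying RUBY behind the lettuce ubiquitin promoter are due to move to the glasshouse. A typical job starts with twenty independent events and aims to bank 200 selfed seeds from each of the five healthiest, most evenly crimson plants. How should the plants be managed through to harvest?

Even crimson color in a primary transformant signals a poor harvest. Expect anything from no selfed seed to about fifty, despite good growth and yellow pollen.

1. Retain patchy events too. They set seed more often and can produce evenly red offspring.
2. Sow wild type in succession, so that pollen is ready when the first transformant flowers.
3. Use crimson plants as mothers. Wipe wild-type pollen over their stigmas, tag the heads, and harvest about two weeks later. Whether or not pigment cost is to blame, they set seed in this direction and fail as donors.
4. At first bloom, mark about ten selfed and ten crossed heads on each of a few crimson plants and green neighbors. The green plants show what your conditions and technique allow.
5. Count filled seed per head after two to three weeks. Set banking targets from these counts, as crossed heads might yield no better than selfed ones.
6. Bank crossed seed separately, since its parentage differs. Continue crossing each crimson event until its counts show that selfing will fill the packet.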